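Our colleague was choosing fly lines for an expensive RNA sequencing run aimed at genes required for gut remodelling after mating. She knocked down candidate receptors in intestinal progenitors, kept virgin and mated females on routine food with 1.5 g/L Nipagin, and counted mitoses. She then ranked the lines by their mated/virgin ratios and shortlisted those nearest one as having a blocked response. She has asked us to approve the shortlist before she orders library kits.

The shortlist is premature, because a ratio near one can also come from an elevated denominator. Food housing virgins is prone to a slimy microbial film, and microbial stress can lift mitotic counts severalfold. Her ranking may therefore favour lines whose control vials were dirtiest, and sequencing would carry that stress into the expression data.

She should first plot virgin and mated counts separately. A convincing block leaves both low while the control genotype responds. Lines with both values high need retesting.

She should also inspect virgin vials daily under the screening conditions. If they develop film, the candidates and control genotype should be rerun with 3 g/L Nipagin regardless of mating status, with equal solvent and transfers no more than two days apart. A parallel set on the old routine will show whether housing inflated the virgin counts. Only working experience backs this dose, so she must see clean food, healthy adults and ordinary egg numbers before relying on it.

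Surface records and a prior rule for excluding slimy vials should accompany the new ranking. We can approve lines whose response remains absent against a clean, low baseline.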